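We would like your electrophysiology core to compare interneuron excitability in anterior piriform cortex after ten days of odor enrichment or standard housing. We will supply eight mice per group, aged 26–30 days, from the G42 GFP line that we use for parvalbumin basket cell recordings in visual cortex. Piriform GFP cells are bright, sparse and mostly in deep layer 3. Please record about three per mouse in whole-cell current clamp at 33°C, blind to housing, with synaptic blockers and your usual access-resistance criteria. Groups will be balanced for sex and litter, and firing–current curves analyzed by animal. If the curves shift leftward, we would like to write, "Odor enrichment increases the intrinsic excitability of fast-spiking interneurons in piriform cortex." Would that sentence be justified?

The sentence claims an effect of enrichment, an intrinsic change and a cell type. Blinding, balanced sex and litter, and analysis by animal support the first. Eight mice per group could miss a small effect, but that wouldn't invalidate a clear shift. Synaptic blockers and access criteria deal with altered synaptic drive and recording quality, so I'm content with "intrinsic."

That leaves "fast-spiking," which currently rests on GFP. G42 labels a subset of parvalbumin cells in visual cortex, but it is a Gad1 transgene, so it doesn't directly report parvalbumin or firing type. Its selectivity depends on how that transgene happens to be regulated, and I can't assume this carries from neocortex to three-layered piriform cortex.

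Do bright, sparse cells in deep layer 3 settle it? That location fits fast-spiking multipolar cells, but it also holds somatostatin cells and other regular-spiking interneurons. Brightness doesn't distinguish them. Nor would parvalbumin staining fully answer a claim about firing. There is a real risk that we would measure a sound shift in a different class of cell.

A mixed population would be more troublesome. Non-fast-spiking interneurons often have higher input resistance and lower rheobase, so with three cells per mouse, sampling more of them in the enriched group could shift the curve leftward without any cell changing. Blinding wouldn't prevent that, particularly if enrichment altered which cells express an activity-sensitive Gad1 reporter.

Fortunately, the planned current steps can supply the evidence if they reach strong depolarization. At 26–30 days and 33°C, fast-spiking cells should be recognizable by narrow spikes, deep and brief afterhyperpolarizations, and sustained high-frequency firing with little adaptation. I wouldn't classify by rheobase, since that is part of the outcome.

So a leftward shift alone would not justify the sentence. I would first record about a dozen piriform GFP cells from a few standard-housed mice of the same age, before committing the cohorts, and then classify every study cell blind using criteria fixed in advance. If the cells prove fast-spiking and the shift holds within that class, the sentence stands. Otherwise, the claim must be limited to "G42 GFP-labeled interneurons in anterior piriform cortex," with their firing types reported for each group.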